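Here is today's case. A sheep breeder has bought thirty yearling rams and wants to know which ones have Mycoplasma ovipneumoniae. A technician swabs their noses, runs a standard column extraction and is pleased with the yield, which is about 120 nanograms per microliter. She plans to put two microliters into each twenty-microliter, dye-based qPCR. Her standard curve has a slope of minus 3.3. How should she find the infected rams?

The number a specialist would stop at is that yield. Very little of it will be mycoplasma, and she is about to load 240 nanograms. Around 200 should make you wary. That isn't a validated cutoff, and we don't know that the DNA itself is responsible, but nasal extracts can shut down a PCR even after a column. Dilute them tenfold and you may find several times more positives.

So, having measured her DNA, she should run all thirty both straight and at one in ten. A ram is positive if either well amplifies with the right melt peak.

Now take the diluted Cq and subtract the straight one. What should you get? Her slope tells you to expect 3.3. If you get one, or zero, or a negative number, the straight well was being held back. And the worst samples give you nothing to subtract, because that well stays flat. This is why she chooses her working dilution by counting heads: how many rams appear only when diluted, and how many only when straight?

If she wants a load from an inhibited sample, she takes ten times the diluted value, checking with a spike or one more dilution that the inhibition has gone.

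Can she now clear the negative rams? She cannot, because the nose tells her only about detectable shedding, and she could still be missing most carriers. She should get nasopharyngeal swabs, which hold more target, less background DNA and less inhibition. You guide a long swab downward and toward the midline, about as far as the inner corner of the eye.

Finally, she checks some samples, including negatives, by conventional 16S or nested rpoB PCR, and sequences the products, since other mycoplasmas make 16S bands too.

I should add that the evidence here is modest. If her differences sit near 3.3 and no new rams appear, diluting only loses weak positives, and she should stop.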